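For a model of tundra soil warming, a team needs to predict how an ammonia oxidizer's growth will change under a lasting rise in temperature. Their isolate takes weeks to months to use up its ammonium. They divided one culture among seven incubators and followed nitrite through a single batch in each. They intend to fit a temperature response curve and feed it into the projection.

Each slope of ln(nitrite) against time is r(T, p), the rate at temperature T in passage p. These data give r(T, 1), whereas lasting warming depends on where r settles. A passage spans just log2(1/f) doublings for inoculum fraction f, so an unsustainable temperature can lead initially and still be declining in passage three.

It follows that fitting must wait. Transfer the leader, adjacent temperatures and a maintenance control at fixed nitrite and dilution for three or more passages. Fit only rates that hold, taking the highest as the optimum. This also tests whether the effect, known from one strain, applies. Allow a year for the coldest points.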